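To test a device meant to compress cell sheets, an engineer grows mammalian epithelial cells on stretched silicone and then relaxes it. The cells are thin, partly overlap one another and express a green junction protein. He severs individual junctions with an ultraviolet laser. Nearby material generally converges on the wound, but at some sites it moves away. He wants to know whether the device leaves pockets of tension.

**1. Do the outward sites demonstrate tension?**

They do not yet. Where flat cells overlap, a shot at a junction can also strike an underlying nucleus. In the Drosophila amnioserosa, such hits are associated with outward motion in an otherwise inward-moving tissue. With no nuclear label, he must report these sites as unexplained and possibly caused by the shot itself.

**2. How should he repeat the measurement?**

The essential change is to see nuclei and avoid them. He adds histone-RFP and gauges the spread of damage with pilot cuts. Immediately before firing, he images from the junctions through the nuclei and picks a site at least that far from any nucleus, whichever cell owns it. He images the nuclei again afterwards, scores hits blind to motion and reports them separately.

Next he applies particle image velocimetry to 3 µm projections taken one second before and five seconds after the cut. He starts with 3 µm interrogation and 6 µm search windows and discards the shortest 10% of vectors. With v the vector, p its position and c the cut, cos θ = v·(c−p)/(|v||c−p|), and angles under 90° count as inward. He reports speeds and the inward fraction for each culture. Over the same interval, uncut sheets should be nearly still and a sheet known to be tensed should recoil outward.

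**3. What can he then conclude?**

The nuclear association rests on one tissue, so he should cut over and away from nuclei in his own cells and tabulate direction against hits. Pockets of tension are plausible only if outward motion continues without hits.

Convergence alone does not prove compression. Ablated cells can lose microtubule support within seconds to a minute, letting neighbours push in, and leakage or wound contraction remains possible. Comparing straight, curved and tricellular junctions and looking for bulging in live cross sections would strengthen his case.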